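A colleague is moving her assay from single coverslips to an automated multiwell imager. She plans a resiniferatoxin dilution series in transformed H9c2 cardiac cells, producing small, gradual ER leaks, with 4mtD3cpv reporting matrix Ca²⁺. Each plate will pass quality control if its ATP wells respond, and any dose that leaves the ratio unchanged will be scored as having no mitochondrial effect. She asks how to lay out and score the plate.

A probe that reports a large transient can still miss a small, slow change. With this drug and line, mito-R-GECO1 can brighten while an ATP-responsive 4mtD3cpv stays flat, and automation does nothing to remove that problem. Her plate could pass inspection with active doses marked inactive.

She should give every dose, starting in the nanomolar range, paired wells for the two probes. Each well needs a baseline followed by addition during acquisition. Dosing the plate beforehand is a different experiment, because 30 minutes of resiniferatoxin can lower resting matrix Ca²⁺ as read by 4mtD3cpv.

Red wells should be scored as fluorescence divided by their own baseline, minus the same quantity in vehicle wells imaged on the same schedule. Raw brightness depends on expression and cannot rank wells. She also needs ER sensor wells to confirm release and matrix pH wells, since the red probe's apparent advantage is probably sensitivity but may include a pH response.

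She should score a red-only rise as Ca²⁺ when pH cannot explain it or a uniporter blocker eliminates it, and withhold any negative score until both probes have been read.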